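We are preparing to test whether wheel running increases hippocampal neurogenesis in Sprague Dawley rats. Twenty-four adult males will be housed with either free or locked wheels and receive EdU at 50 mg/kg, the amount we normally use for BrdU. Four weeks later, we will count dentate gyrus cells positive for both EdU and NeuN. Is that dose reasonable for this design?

Yes, that is a common dose for labeling adult hippocampal neurogenesis. Carrying it over from BrdU becomes a problem in pregnant Sprague Dawley rats, whose litters are smaller after EdU above 25 mg/kg. For prenatal birth dating, you would inject 25 mg/kg once and refine detection before going higher. Your animals are adult males, so there is no pregnancy to expose and no litter to lose. Weigh each rat, keep injection timing and staining the same in both groups, and go ahead with 50 mg/kg.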